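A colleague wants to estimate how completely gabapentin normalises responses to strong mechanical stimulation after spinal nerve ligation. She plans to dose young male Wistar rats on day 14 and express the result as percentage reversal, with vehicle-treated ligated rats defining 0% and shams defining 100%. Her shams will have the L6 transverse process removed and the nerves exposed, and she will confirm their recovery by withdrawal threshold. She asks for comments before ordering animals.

A report of "100% reversal" could describe rats that are still hyperalgesic. At two weeks, at least some shams of this strain, age and sex respond more intensely than naive rats to strong forces on the operated side. Neither threshold nor weight bearing reveals the difference. If her shams are affected, her denominator is too small and any benefit looks more complete than it is. Not every lab gets the same result, so she should measure it as follows.

1. Add age-matched naive rats, with the same vehicle dosing and testing schedule. This is the most important change.
2. At baseline and on day 14, apply filaments from 0.008 to 100 g to the sole in ascending order, five times each and at least 5 s apart. This series is serviceable, though it involves repeated painful stimuli and has no demonstrated advantage over other protocols.
3. Score coded videos with the backs hidden: 0 for nothing, 1 for slight leg muscle contraction without movement, 2 for withdrawal, 3 for moving the body away, and 4 for licking or biting the paw.
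4. Plot mean score against force. Take the area above both the preoperative threshold force and a score of 1.2, and subtract the baseline area. Keep negative changes, because replacing them with zero raises even the naive mean.
5. Choose the excess that would matter from naive test-retest variability. Accept sham recovery on this measure only if vehicle-treated ligated rats score high and the whole sham-minus-naive confidence interval is below that excess. If the result is higher or inconclusive, retain both controls and claim no recovery.

She can then calculate reversal as 100 × (V − D)/(V − R), where V, D and R are the mean changes in the ligated vehicle, ligated drug and reference groups. My recommendation is to order the naive rats, use them as the reference for "normal", and label the sham-based figure as reversal to the surgical control level.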